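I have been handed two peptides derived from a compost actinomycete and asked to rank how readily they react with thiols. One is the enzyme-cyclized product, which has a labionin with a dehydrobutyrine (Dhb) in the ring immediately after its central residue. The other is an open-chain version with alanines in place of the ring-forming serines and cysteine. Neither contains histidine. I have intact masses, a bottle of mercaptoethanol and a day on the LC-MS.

The standard argument would rank the ring as slower because a quaternary carbon crowds its Dhb, but that could put the pair backwards. Open-chain Dhb is barely reactive to begin with, and labionin formation can activate its neighbor, perhaps by bending it toward the product's tetrahedral shape. I should be ready for most of the cyclic peptide to react in five hours while the other hardly changes. That expectation rests on one scaffold, so I need to measure both.

First I will confirm that the open-chain threonine is dehydrated. For the ring, I want no iodoacetamide adduct, suppressed internal fragmentation, and labionin detected after hydrolysis and derivatization. Otherwise I could be labeling dehydroalanine in an isobaric lanthionine product.

Then I will incubate each peptide at 10 µM with 10 mM mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. Harsher conditions might hide the difference. At one and five hours, I will integrate the +78.01 Da species and calculate f = adduct/(adduct + unreacted), assuming similar ionization. I will rank by k = −ln(1 − f)/t, checking that both times agree.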